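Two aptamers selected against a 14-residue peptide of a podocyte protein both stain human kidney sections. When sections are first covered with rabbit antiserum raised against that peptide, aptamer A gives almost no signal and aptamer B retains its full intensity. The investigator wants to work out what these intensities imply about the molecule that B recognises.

Measure B's binding to antibody-captured peptide, and compete its staining with soluble target, before rejecting it.

Write staining as S = T(1 − f) + O, where T is target signal, f the fraction blocked and O other binding. Fourteen residues can hold two epitopes, so antibodies may miss B's, making f zero. Unchanged S therefore cannot separate T from O.

On washed antibody beads, calculate E = aptamer copies with peptide / copies without. E well above one for B alone supports an uncovered site.

A 50-fold molar excess of soluble target then sequesters B, so T should fall while an unrelated aptamer still stains. Cross-reactive binding could also fall, so knockout material remains stronger evidence.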